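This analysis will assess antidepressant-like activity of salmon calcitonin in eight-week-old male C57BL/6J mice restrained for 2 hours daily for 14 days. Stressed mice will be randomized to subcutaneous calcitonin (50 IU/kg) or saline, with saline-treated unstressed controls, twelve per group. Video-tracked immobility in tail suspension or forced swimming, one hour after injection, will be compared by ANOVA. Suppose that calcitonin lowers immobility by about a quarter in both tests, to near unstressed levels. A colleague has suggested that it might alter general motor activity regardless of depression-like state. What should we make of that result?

Let's write down what a motor artefact would have to do. If stressed mice are immobile for roughly 200 seconds, a quarter reduction means about 50 extra seconds of struggling or swimming. A stimulant could produce that, and agreement between the two tests wouldn't exclude it, since both measure movement.

Now we put the drug beside that requirement. At roughly 5,000 IU per milligram, 50 IU/kg is about 10 micrograms per kilogram. That is pharmacologically active, and salmon calcitonin's prolonged receptor binding makes activity at one hour reasonable. However, its calcitonin and amylin receptor actions tend to suppress feeding, reduce or leave unchanged spontaneous locomotion, and dampen dopamine-driven activity. Any malaise should also make mice move less. The likely motor effect would therefore increase immobility and partly mask the benefit, whereas our colleague's explanation needs substantial activation.

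Could falling calcium produce twitching that the tracker counts as movement? We would need marked hypocalcaemia sustained enough to add tens of seconds in both tests. Calcitonin generally lowers calcium only modestly in healthy adult animals, so that is unlikely, and it would be apparent on the videos.

We should read the result as antidepressant-like activity in these assays, with acute calcitonin largely reversing the stress-associated increase in immobility. General motor stimulation is an unlikely explanation. An open-field measurement at the same dose and one-hour interval would address the colleague's point directly, and we would expect unchanged or somewhat lower activity. The result does not by itself establish lasting benefit or efficacy in human depression.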